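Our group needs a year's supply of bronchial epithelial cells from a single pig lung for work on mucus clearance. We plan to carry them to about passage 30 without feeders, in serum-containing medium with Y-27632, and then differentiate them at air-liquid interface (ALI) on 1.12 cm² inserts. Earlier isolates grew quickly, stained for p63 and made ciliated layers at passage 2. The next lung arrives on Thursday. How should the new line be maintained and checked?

1. **Keep the cells at 2% O₂ from isolation onward.** Use a humidified incubator at 37 °C with 5% CO₂ and balance nitrogen. This choice matters most. Ambient oxygen seems natural for airways, but by about passage 30 it yields cells that almost always detach within two weeks at ALI. Neither low oxygen nor Y-27632 during differentiation rescues them. The mechanism is unknown.

2. **Expand on collagen I.** Use 3:1 DMEM:F12 with 10% serum, standard cFAD supplements and 10 µM Y-27632, because serum-free media may not sustain growth. Mixed morphologies are normal until passages 10 to 13.

3. **Bank vials periodically.** Nobody knows at which passage failure begins, so you may need earlier stock. Record oxygen history, which can also shift readouts such as baseline IL-8.

4. **Seed 200,000 cells/cm², or 224,000 per insert.** Allow two to four days for confluence, then feed differentiation medium from below only to expose the surface to air.

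5. **Differentiate at ambient oxygen with Y-27632 still present.** This gives the most consistent layers. Without inhibitor, late-passage sheets generally develop gaps.

6. **Follow pilot inserts for at least three weeks.** Test each donor at the intended passage, with and without inhibitor. Growth, morphology, p63, E-cadherin, cytokeratin and success at passage 2 give no warning of later collapse.

7. **Track resistance as (sample ohms − blank ohms) × 1.12 cm².** Good layers can hold above 1,000 Ω·cm². Failing layers also reach confluence, so watch for detachment and a return to baseline by day 14.

8. **Stain separately for cilia and mucins.** A tight barrier does not prove differentiation. Expect less of both than at early passage.

The evidence is thin and comes from one laboratory, so treat 2% as a starting point and let your pilots confirm it.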